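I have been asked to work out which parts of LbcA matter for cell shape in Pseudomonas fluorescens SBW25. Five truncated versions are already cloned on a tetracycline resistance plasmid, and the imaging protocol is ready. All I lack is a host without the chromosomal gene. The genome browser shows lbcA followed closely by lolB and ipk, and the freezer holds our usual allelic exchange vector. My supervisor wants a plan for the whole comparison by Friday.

I should make the host by replacing lbcA with a permanent aacC1 cassette, driven by its own promoter in the operon's direction. My habit would be an unmarked in-frame deletion, but lolB and ipk are essential. An intact reading frame preserves translational coupling, yet I could still remove an internal promoter or destabilize the message. Then only wild type would survive, and I would have nothing to put the truncations into.

The P. aeruginosa locus appears to tolerate only the forward cassette, and that outweighs my taste for clean alleles. The evidence is thin, though. Rescue by the promoter is untested, and I am extrapolating across species.

I will leave out any terminator and keep lolB's ribosome-binding site and start codon, including any overlap with lbcA. I will counterselect with gentamicin present, then confirm loss of the vector and every intact lbcA copy, since single crossovers are resistant too. I must not excise the marker afterward.

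Before imaging the truncations, I will compare lolB and ipk transcripts with wild type and check that full-length lbcA alone reverses any shape defect.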